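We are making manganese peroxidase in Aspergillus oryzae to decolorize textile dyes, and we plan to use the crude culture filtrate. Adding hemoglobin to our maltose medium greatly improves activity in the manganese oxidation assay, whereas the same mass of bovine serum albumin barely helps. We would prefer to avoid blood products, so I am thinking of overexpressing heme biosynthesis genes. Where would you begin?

Begin with soy and milk, which might spare you the cloning. In the related Aspergillus niger, these heme-free supplements can replace hemoglobin even after the protease regulator prtT is deleted, and hemin can be ineffective. Albumin replaces it poorly, so your albumin result does not establish a heme shortage.

Make 50 g/L stocks, autoclave them for 15 minutes, and try doses around 5 g/L soy protein and 7.5 g/L skim milk. Alongside them, grow cultures with no addition, filtered hemoglobin, freshly made hemin, and hemin plus soy. Include 5 g/L casamino acids in each, and assay on four successive days.

After subtracting blanks, divide each protein's gain over the unsupplemented culture by hemoglobin's gain on the same day at the same protein dose. A ratio of roughly one or higher means your fungus makes enough heme for that titre. Turn to the heme genes only if hemin adds something.

Reports are mixed even for A. niger, so let this comparison decide for your species. The extra protein hampers purification, but that matters little for crude filtrate.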